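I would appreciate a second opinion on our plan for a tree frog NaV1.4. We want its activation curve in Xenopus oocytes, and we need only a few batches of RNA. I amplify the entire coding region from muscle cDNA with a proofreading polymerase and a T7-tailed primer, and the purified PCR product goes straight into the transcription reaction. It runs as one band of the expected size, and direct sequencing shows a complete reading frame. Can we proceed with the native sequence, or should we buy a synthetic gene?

You can proceed with the native sequence. Frog sodium channel genes sometimes rearrange while being propagated in E. coli, even after conventional optimization, and that is when resynthesis with maximally different codons is worth trying. Your template goes directly from PCR to transcription. It never replicates in bacteria, so that problem has no opportunity to arise.

1. Pool several PCR reactions, keeping cycle numbers modest to limit polymerase errors.
2. Make capped RNA, and add a poly(A) tail if your reverse primer does not supply one.
3. Run a denaturing gel to confirm that the transcript is full length.
4. Inject oocytes, keep water-injected controls from the same batch, and allow a few days for expression.
5. Record currents over a series of voltage steps, adjusting the RNA dose so that the clamp stays well controlled.
6. Divide each peak current by its driving force to obtain conductance, then normalize and fit a Boltzmann curve.

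If the currents are small, check RNA quality, dose and oocyte health first.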